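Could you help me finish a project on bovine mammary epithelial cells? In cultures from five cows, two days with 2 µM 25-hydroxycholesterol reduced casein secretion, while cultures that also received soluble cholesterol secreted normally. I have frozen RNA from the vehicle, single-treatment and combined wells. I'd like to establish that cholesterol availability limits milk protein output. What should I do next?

A quick conclusion of cholesterol shortage would dismiss pathway intermediates that your experiment has not excluded. Cholesterol given with this oxysterol can switch SREBP-2 targets back on, so your rescued cultures may no longer be inhibited. Whether that happens in bovine cells needs checking.

Start with the frozen RNA, which matters most. Quantify LDLR, HMGCS1, FDFT1 and DHCR7 in all four treatments as 2^(−ΔCt), where ΔCt is target minus reference Ct, and divide by each cow's vehicle value. Normal secretion with continued repression points to a bypass by cholesterol. If expression returns too, say only that cholesterol counteracted the oxysterol and casein followed pathway expression. You could not then separate supply from renewed synthesis or neutralisation of the inhibitor.

Next, try atorvastatin doses around 5 µM, with and without 250 µM mevalonate, as an independent test of the pathway. If casein responds, look for mimicry by prenyltransferase inhibitors and reversal by farnesyl pyrophosphate, geranylgeranyl pyrophosphate or calcitriol. Finally, measure the cells' cholesterol before describing them as depleted.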